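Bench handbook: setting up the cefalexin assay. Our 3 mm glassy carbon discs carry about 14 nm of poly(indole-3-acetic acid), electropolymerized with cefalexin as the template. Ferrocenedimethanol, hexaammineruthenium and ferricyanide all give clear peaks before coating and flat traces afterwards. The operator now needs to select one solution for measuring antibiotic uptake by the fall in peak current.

1. Extract the template before choosing, because unextracted films can block even useless probes.
2. Start with 10 mM ferricyanide at pH 7.4. Accept its smaller peak, since detection requires continued hindrance. The other two can react almost freely after extraction and miss binding.
3. Confirm that the extracted peak, I₀, has risen but remains clearly below bare, showing that a barrier survives.
4. Incubate with cefalexin, rinse and read I. Compare (I₀ − I)/I₀ with non-imprinted controls to verify your choice, because this ranking has limited evidence.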